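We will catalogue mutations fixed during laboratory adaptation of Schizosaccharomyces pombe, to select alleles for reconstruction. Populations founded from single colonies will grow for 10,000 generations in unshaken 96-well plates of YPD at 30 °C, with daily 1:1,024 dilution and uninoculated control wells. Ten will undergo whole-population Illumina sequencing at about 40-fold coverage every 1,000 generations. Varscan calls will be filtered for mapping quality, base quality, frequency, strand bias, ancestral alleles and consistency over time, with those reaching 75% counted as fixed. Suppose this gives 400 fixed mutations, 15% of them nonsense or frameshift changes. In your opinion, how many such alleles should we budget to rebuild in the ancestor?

We start with 15% of 400, which is 60 nonsense or frameshift alleles, about six per population. Now let's imagine that rebuilding them goes badly despite clean control wells, and work backwards.

Could many calls be false? Random errors will hardly ever supply 30 of 40 reads at successive time points. Homopolymer slippage and mismapping are more repeatable and can mimic frameshifts, but they should also appear in the ancestor or early samples instead of rising from zero to fixation. Empty wells cannot exclude transfer between inoculated wells, although that would show up as blocks of identical mutations shared between populations. We would need dozens of surviving artefacts to alter the budget substantially, which is unlikely with these filters. The total is also plausible: roughly 2 × 10⁻¹⁰ substitutions per base per generation across 12.5 Mb gives about 25 per lineage before we allow for indels or selection, against the 40 observed.

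What the filters cannot see is whether a real mutation helped or merely hitchhiked in these asexual populations. Some rebuilt alleles will therefore do nothing. However, only a little over half of the genome is coding, only about 4 to 5% of random coding substitutions create stops, and indels favour noncoding repeats. A 15% share is thus consistent with selection for loss of function. Passengers will lower our success rate, but identifying them is part of the purpose of reconstruction.

We should budget for about 60 alleles to cover this class, expecting nearly all to be real mutations, though not all beneficial. We can begin with genes hit independently in several populations and inspect the reads before ordering oligonucleotides. If we later choose one representative disruption per gene, the number will fall according to the overlap in the actual list.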